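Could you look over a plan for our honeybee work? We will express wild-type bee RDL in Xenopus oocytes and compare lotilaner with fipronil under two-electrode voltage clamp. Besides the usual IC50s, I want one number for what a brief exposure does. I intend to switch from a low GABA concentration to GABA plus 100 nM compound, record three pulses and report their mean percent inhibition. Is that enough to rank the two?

Your three-pulse mean includes the receptors' very first contact with lotilaner. On wild-type Drosophila RDLac, 100 nM lotilaner with 1 μM GABA enlarges that peak by roughly 30% on average and depresses the next by about as much. Fipronil inhibits straight away, despite a similar IC50 after preincubation. Whether bee receptors behave this way is an open question, but if they do, your mean would blend opposite effects.

Use unexposed oocytes and GABA at or below the bee receptor's EC10. Give five 30-second pulses at one-minute intervals, confirm that the last ones are stable, and then co-apply without preincubation. Divide each peak and each 30-second current by its counterpart in baseline pulse five.

Run fipronil and lotilaner's inactive enantiomer, of known chiral purity, at 100 nM in separate cells. Look for immediate block with fipronil and an enantiomer average within about 10% of baseline.

Average about ten cells pulse by pulse. If lotilaner's first peak exceeds the inactive control and later peaks fall, compare the compounds at each pulse and report that beside their IC50s.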